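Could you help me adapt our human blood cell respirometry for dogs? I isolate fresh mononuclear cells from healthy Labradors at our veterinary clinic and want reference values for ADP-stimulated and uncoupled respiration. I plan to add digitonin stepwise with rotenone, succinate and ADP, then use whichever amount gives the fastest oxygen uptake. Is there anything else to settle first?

That amount may be excessive. In human mononuclear cells, the titration is biphasic and its peak dose drags uncoupled capacity (E) beneath ADP-stimulated capacity (P). Try several lower doses, each in its own complete run with complex I and II substrates, and subtract residual respiration. Keep the dose where E and P are closest and both are high. Too little digitonin understates P, while too much reduces E, then both. Dogs may differ, so if E stays above P across doses that preserve both rates, don't add detergent to close the gap.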